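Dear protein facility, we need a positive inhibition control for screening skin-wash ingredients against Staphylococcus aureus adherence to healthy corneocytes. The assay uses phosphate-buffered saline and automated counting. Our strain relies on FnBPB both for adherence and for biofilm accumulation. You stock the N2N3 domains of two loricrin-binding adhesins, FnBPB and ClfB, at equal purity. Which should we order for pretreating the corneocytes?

One of your candidates is a portion of the same protein that your bacteria use to gather together. Laying down a molecule that may recognise itself risks swapping one adhesive surface for another, however well it covers its target.

With FnBPB on both the corneocyte and the bacterium, the two might link up and keep your control wells full. You could then reject sound plates, or spend weeks repairing an assay that was able to detect inhibition all along.

Order the ClfB domain. It shares a ligand with FnBPB and reduces this adherence, whereas FnBPB's own domain can leave the count unaltered and the bacteria in clusters, even in saline with no zinc supplement. Direct linking hasn't been demonstrated, but the choice doesn't depend on it.

Start with 6 µM for 40 minutes at room temperature, wash, and incubate with bacteria for one hour at 37 °C. We'll include some FnBPB domain and nonbinding ClfA domain, so that your first run can compare all three at equal molarity against buffer. Set the software to report the proportion of bacteria in clusters as well as the total, and check that it doesn't count a cluster as one cell.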